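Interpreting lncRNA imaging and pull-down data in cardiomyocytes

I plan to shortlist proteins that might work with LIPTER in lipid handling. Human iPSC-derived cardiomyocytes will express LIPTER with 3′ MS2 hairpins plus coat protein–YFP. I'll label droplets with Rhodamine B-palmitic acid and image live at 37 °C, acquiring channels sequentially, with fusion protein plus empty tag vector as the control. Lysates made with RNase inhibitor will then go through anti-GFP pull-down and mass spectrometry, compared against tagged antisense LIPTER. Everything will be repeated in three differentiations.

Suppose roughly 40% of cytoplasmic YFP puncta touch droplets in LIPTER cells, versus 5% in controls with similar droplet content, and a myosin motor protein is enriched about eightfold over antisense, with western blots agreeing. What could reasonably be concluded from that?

Coat protein–YFP binds the MS2 hairpins, marking the RNA for imaging and letting anti-GFP recover it with its associated proteins. Myosins are abundant in cardiomyocytes and can stick to beads, but the antisense sample shares the beads, tag and lysate background, so stickiness is unlikely to give reproducible eightfold enrichment. Likewise, with similar droplet content, chance contact poorly explains 40% versus 5%.

You could reasonably conclude that tagged LIPTER preferentially localises at lipid droplets and associates, directly or through a complex, with the myosin. That makes the motor a strong shortlist candidate. Knocking it down and measuring droplet movement would test whether it contributes to lipid handling.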